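An enzymologist would naturally suppose that plenty of substrate makes a reaction easier to see. Oilseed membranes, however, mainly convert a certain lipid into a larger one when given roughly natural amounts, and reportedly switch to breaking it down when flooded with it. Nobody knows why.

A chemist may be equally generous with reducing agent when exposing one attachment site on a nanobody, a small binding protein. Harsh treatment probably opens an internal bond too, so the protein picks up several lipid anchors instead of one. The two cases share a pattern, in which excess diverts material away from the intended product.

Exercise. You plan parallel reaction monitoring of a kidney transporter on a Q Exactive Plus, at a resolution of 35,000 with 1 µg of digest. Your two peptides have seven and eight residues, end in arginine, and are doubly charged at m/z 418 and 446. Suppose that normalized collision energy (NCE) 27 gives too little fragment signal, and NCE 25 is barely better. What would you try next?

Solution. Two neighbouring settings say little about a substantially softer treatment. If both are well past the optimum, both will waste material, and the adjustment will seem unimportant. Match collision energy to the substrate dose or the reduction, and sequence fragments to the intended product. The diversion here is probably their continued breakup. You would underestimate the assay's sensitivity, and might turn to enrichment needlessly.

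Convert the setting using CE ≈ NCE × (m/z ÷ 500) × 0.9. NCE 27 gives about 20 and 22. Short, doubly charged, arginine-terminated peptides in this range usually give their greatest signal on this instrument at a direct CE of only 10-12. Therefore inject at 10, 12, 14 and onward until signal clearly falls, plotting roughly the ten strongest fragments. Unlike a reagent dose, CE cannot be reduced indefinitely, because the instrument stops at 10. You may thus find no interior peak, and should then select 10 and state that the maximum lies at the limit.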